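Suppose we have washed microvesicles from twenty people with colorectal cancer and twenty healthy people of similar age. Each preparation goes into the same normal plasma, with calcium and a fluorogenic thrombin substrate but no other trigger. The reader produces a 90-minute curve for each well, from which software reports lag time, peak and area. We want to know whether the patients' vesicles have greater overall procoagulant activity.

A thrombin burst begins only when the trigger outruns the plasma's inhibitors, and washed vesicles barely manage this. Tissue factor pathway inhibitor (TFPI) restrains tissue factor–VIIa, factor Xa and early prothrombinase, so it can delay even vesicles without detectable tissue factor.

Near that threshold, small differences between wells become large differences in timing. Late curves also run out of recording time. Without a tail, there is no area and no alpha-2-macroglobulin correction, so the peak reads high. Healthy samples suffer most.

Added phospholipid would mask the vesicles' own surface, and corn trypsin inhibitor would suppress their contact-pathway signal. We omit both, but TFPI remains. We therefore incubate the plasma, including that for calibrators, with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C, titrating from 100 µg/mL.

This more responsive plasma can also respond to activation acquired during collection. It follows that we should draw it into low-contact-activation citrate tubes, discarding the first. That step has less direct support, so we confirm flat treated blanks, along with complete healthy curves, before comparing peaks.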